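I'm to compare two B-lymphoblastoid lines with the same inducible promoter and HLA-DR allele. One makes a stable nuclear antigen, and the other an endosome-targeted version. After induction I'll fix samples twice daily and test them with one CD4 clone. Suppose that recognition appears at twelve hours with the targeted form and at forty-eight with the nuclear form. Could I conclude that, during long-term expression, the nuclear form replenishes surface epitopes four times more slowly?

I'd be turning a time to first appearance into a running rate. But first appearance includes whatever has to build up before the process becomes detectable, and that cost is paid only once. Two routes with very different start-up times could deliver at similar speeds afterwards.

The targeted protein goes straight to where class II is loaded. The nuclear protein is drawn on slowly, as it accumulates, so much of its delay may be stockpiling that a long-expressing cell has already done. I could say that it's presented later after induction. The factor of four would be unsupported, and I'd risk underrating the nuclear route.

To get the rate, I should clear the surfaces of cells at plateau. Class II allows this, despite its acid-resistant reputation: pH 3.1 citrate/phosphate for 20 minutes on ice can remove its detectable epitopes, like those of class I, and the cells go on to present again. I'll keep both lines induced until recognition levels off, allowing at least a week, then strip, neutralise in excess medium, wash and reculture. After confirming survival and near-zero initial recognition in each, I'll compare recovery in fixed samples through the first day and beyond, converting responses to epitope amounts with a peptide titration and comparing the initial rises, since scaling each line to its own unstripped level could hide a difference in supply.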